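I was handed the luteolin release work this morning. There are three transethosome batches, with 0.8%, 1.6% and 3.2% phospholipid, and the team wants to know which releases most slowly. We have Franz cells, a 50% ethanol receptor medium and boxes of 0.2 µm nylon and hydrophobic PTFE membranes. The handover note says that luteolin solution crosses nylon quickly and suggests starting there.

That note tells me little about vesicles. They might associate with nylon and look like a sustained-release product. Even identical solution rates on PTFE would not exclude this, and a big gap between solution and vesicles could be the membrane's own doing.

So I need every batch on both materials. I'll add luteolin solution at the same concentration in the batches' own solvent. With six replicates, that makes 48 runs. However tight time gets, the 3.2% batch stays, because the leaner ones could hide the trouble.

I'll presoak the membranes in receptor medium for an hour. The ethanol should let PTFE work, but I would need to recheck wetting and repeat the comparison if we moved to an aqueous medium.

I'll sample over eight hours and compute Q = (CV + vS)/A, using current concentration C, receptor volume V, sample volume v, summed earlier concentrations S and area A. Fitting the straight portion against square-root time gives me the rate as the slope and the lag as the horizontal intercept squared.

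Afterward I'll cut up every membrane, sonicate it in ethanol for 15 minutes and assay luteolin. That includes the solution controls, since a normal rate can conceal binding.

For each donor, I'll calculate the nylon-to-PTFE rate ratio and its confidence interval. If it moves with lipid content beyond replicate scatter, or the batches swap places, at least one membrane is shaping my answer. I'll reject one that is slower, lags longer and holds more drug, and favor low retention and short lags throughout. There are no established universal cutoffs, and the evidence is too narrow for me to assume PTFE will win.

Faster need not mean truer, either. I'll assay the receptor for lipid, because vesicles passing through or breaking up could inflate rates. Then I'll report the release ranking, noting that skin permeation may rank differently.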